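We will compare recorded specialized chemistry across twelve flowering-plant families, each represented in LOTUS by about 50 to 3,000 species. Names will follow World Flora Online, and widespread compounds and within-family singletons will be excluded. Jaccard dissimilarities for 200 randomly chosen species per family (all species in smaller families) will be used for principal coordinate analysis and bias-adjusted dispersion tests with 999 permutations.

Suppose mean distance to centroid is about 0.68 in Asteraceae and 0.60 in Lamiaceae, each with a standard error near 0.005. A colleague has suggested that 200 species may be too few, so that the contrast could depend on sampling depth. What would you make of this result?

I'll follow a compound from the plant to the final number. Someone has to look for it, identify it and publish it, and the record has to reach LOTUS. Name matching then gathers records scattered across synonyms, and the filters remove compounds that are widespread or confined to one species in the family. What survives is a partial list for each species, and Jaccard measures how much those lists overlap.

Next, the random draw leaves most species of a large family behind. That would matter for total compound richness, which keeps climbing as species are added. But the dissimilarity between two filtered lists doesn't depend on which other species were drawn, so more species mainly sharpen the average. Estimating the centroid from the sample shrinks distances by roughly one part in twice the sample size. That is about 0.002 at 200 species, nearly the same in both families, and the bias adjustment corrects it. The gap of 0.08 has a standard error near 0.007, so it is about eleven standard errors wide. Another draw is very unlikely to erase it.

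I also consider what was left behind at the start. Short lists from unrelated isolation projects overlap less than lists from repeated profiling of one compound class. Your values imply pairwise dissimilarities of roughly 0.96 and 0.85, so overlap is low in both families, and recording habits could contribute appreciably. That would limit a claim about everything the plants make, but your question is explicitly about recorded chemistry.

I would accept the result: Asteraceae species are more heterogeneous in their recorded, filtered chemistry than Lamiaceae species, and 200 species are enough to show it. Using 100, 400 or all available species should give about 0.68 and 0.60 again, with only the precision changing appreciably.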